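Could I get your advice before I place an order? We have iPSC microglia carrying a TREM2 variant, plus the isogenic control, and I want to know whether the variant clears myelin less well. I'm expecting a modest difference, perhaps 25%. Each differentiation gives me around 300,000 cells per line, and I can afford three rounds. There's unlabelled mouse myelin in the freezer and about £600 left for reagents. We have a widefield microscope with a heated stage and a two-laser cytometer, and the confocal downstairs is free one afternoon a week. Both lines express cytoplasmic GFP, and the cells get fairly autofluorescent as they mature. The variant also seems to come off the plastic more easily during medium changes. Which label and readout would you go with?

I'd label your myelin with pHrodo Red succinimidyl ester and image it live on the widefield. It needs no washes, which matters because losing variant cells could create or hide a 25% difference. Red also leaves GFP free for outlining cells. The dye should fit your budget, with some left for cytochalasin D.

Wash the myelin into amine-free buffer at about pH 8.3, label for 45 to 60 minutes in the dark, wash thoroughly and freeze single-use aliquots, making one batch for all three rounds. Check that it brightens at pH 5.

Plate 15,000 cells per well in a coated 96-well imaging plate, using the same coating for both lines. Sixteen wells per line covers two doses in quadruplicate, two wells without myelin, two with 10 µM cytochalasin D and four for a chase. Start around 5 and 20 µg/mL, since saturation would hide a modest defect, and add the myelin without removing medium. Image before addition, then every 30 minutes for four to six hours, with HEPES if you lack CO2. Measure red intensity per GFP cell, subtract the starting autofluorescence and compare slopes, tracking cell numbers too.

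pHrodo reports uptake and acidification, so it won't establish degradation by itself. For that, feed the chase wells for two hours, wash gently, fix half immediately and half 24 hours later, and stain for MBP with a far-red secondary, borrowed if possible. Use your confocal afternoon to measure what remains inside. The early wells also show whether weaker pHrodo really means less uptake. I'd use flow only if the cells prove too clumped to segment, as harvesting risks selective loss.

Run both lines together and treat each differentiation as one paired replicate. Three pairs may not give significance for a 25% effect, so choose your main dose and readout beforehand, and report all three ratios with a confidence interval.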